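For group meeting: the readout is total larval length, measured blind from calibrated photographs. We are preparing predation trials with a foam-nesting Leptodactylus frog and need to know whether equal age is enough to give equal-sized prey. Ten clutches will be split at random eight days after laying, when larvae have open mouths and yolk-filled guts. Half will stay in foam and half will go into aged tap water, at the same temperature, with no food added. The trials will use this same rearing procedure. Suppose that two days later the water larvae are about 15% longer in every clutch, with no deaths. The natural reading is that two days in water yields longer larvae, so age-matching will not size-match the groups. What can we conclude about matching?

The question is whether larvae of equal age, reared in these two ways, will be equal in length when offered to predators.

Each clutch is split at random, so parentage, age and starting size cannot systematically favour one half. Temperature is shared, and with no deaths the difference cannot arise from selective loss of small larvae. The same direction in all ten clutches would occur by chance about twice in a thousand times.

It may seem odd that unfed larvae could outgrow their siblings, but their guts contain yolk. Larvae in water can turn that reserve into tissue, while those in foam may be holding back their development. Some of the extra length could also reflect water uptake or tail extension without any gain in dry mass. These possibilities would matter for a claim about biomass or nutritional value, but under each of them the predator still meets a longer larva.

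The photographs are calibrated and measured blind, which guards against scale error and observer expectation. A 15% difference amounts to 1.5 mm on a 10 mm larva, far more than the expected error in locating the snout and tail tip.

The remaining issue is whether the difference carries over to the trials. Foam larvae might begin catching up once placed in water, but that would not make them equal at the moment of presentation. Because the trials use the same rearing procedure, the comparison applies directly to the prey that will be offered, and it does not matter whether water accelerates elongation or foam restrains it.

The natural reading would therefore stand. Under this procedure, two days in water yields larvae about 15% longer than their siblings in foam, so matching by age will not match the groups for size. Trials requiring equal-sized prey should match them on measured length.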